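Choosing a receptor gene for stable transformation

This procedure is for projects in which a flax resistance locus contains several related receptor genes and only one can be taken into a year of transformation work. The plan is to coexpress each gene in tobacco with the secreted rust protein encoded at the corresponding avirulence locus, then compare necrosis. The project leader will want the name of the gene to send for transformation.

1. Clone the rust protein both whole and without its predicted signal peptide. Every receptor comparison depends on this reagent, and a real effector's predicted mature form can give no death in tobacco even though the whole protein gives strong necrosis. The correct receptor would then look useless.

2. Carry both forms through the test. Whole protein alone is also unsafe, since in flax an effector can be active only without its signal peptide.

3. Add staggered deletions when the prediction exceeds the usual 15–30 residues, because these can be active where the predicted mature form fails. For 36 residues, remove 20, 26 and 32, and include a second predictor's site.

4. Use one 35S vector, with in-frame start codons and retained stop codons, to keep the constructs comparable.

5. Mix each effector culture 1:1 with each receptor culture at OD600 1.0, and score at 5 days. Infiltrate each partner alone to reveal death unrelated to recognition.

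6. Send for transformation the gene that gives effector-dependent necrosis with any form of the rust protein.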